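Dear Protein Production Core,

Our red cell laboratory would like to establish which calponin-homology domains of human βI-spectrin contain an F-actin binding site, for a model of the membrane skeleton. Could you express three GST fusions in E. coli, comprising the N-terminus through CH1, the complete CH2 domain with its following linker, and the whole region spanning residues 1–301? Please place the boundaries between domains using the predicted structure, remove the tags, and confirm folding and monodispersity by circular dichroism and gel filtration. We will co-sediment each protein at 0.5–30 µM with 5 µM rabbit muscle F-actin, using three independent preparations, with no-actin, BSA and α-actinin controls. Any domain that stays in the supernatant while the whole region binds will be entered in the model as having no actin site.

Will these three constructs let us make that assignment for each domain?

The inference I hesitate over is that a domain left in the supernatant has no actin site. A positive result for either domain would be fairly easy to read, since tag removal eliminates GST dimerisation, the no-actin control reveals protein that pellets alone, and BSA reports trapping. The α-actinin control and the whole region would show that the filaments can be bound.

I expect CH1 to bind, as it usually supplies the main contact in tandem CH domains. CH2 is the likelier negative. Weak affinity is one possible reason, since with 5 µM actin and a dissociation constant of 100 µM, at most about five percent of the protein would pellet. Gross misfolding is another, but circular dichroism and gel filtration should largely exclude that.

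What those checks cannot tell me is whether the folded protein exposes its binding surface. A CH domain is a compact helical bundle, and CH2 could spend most of its time with a terminal helix packed over a site, opening only occasionally. Boundaries taken from the predicted structure would deliberately preserve that packing. Any molecules that stayed open might also be stickier and get lost during purification, leaving us with a well-behaved preparation of the closed form. Three independent preparations would reproduce the same negative, while the whole region could bind through CH1 alone. In the membrane skeleton, however, a partner such as protein 4.1R might shift that balance and expose the site.

To test this, I would remove the likeliest cover. My choice is the first helix of CH2, which adjoins the connection to CH1 and could plausibly move when the tandem rearranges. I cannot be sure that it masks anything, but binding that appeared on its removal would change the entry in your model. It would indicate a latent site, without yet showing that red cells use it.

So I am confident that these three constructs can support a positive assignment but cannot establish absence. I would make them together with a fourth, CH2 and its linker lacking the first helix, roughly 20 residues. That protein needs the same folding and no-actin checks, because truncation could create nonspecific stickiness. If both CH2 versions stay in the supernatant, I would enter the result as no binding detected under these conditions.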